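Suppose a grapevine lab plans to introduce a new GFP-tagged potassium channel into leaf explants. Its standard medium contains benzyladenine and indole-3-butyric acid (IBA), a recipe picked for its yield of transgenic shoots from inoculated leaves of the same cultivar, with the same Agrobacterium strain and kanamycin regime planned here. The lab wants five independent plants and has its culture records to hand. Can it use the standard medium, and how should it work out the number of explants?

Begin with what must happen for an explant to yield a plant. Some of its cells must be transformed, those cells must form a shoot under selection, and the shoot must elongate, root and be confirmed.

Let t be the fraction of explants with transformed tissue, s the fraction of those that give a transgenic shoot, and e the fraction of those shoots that become confirmed plants. Counting one shoot per explant to keep the lines independent, N explants give an expected N × t × s × e plants.

A regeneration test on untransformed leaves measures none of these terms, so a medium can excel in that test while s is near zero. This happens in Podarok Magaracha, where benzyladenine with IBA regenerates ordinary leaves but gives marker-positive callus and no transgenic plants after inoculation and kanamycin selection. There, replacing IBA with about 0.4 mg/L indole-3-acetic acid gives occasional transgenic shoots.

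This lab's medium, however, was picked for transgenic shoots per inoculated explant, with the cultivar, strain and selection now planned. That quantity is t × s itself. The medium has already been screened under the conditions that matter, and the presence of IBA is no reason to replace it. The usual planning follows.

1. Take y, the independent transgenic shoots per inoculated explant, from the lab's records. It estimates t × s.

2. Take e from the same records by dividing confirmed plants by independent transgenic shoots.

3. Set the expected number of plants, N × y × e, equal to five, which gives N = 5 / (y × e). This delivers five only on average, so cut more than that.

4. Inoculate and select as usual, recording fluorescent shoots and confirmed plants separately.

The lab should pour its standard medium and proceed with the channel construct.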